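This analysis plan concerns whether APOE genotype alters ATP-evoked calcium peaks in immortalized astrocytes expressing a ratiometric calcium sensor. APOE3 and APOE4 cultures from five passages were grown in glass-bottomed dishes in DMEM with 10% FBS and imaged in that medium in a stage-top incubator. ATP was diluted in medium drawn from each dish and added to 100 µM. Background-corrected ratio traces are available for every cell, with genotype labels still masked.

Peak comparisons between such lines can mislead when serum or its lipoproteins are removed, because APOE3 responses rise to APOE4 levels within minutes. These cultures remained in complete serum throughout, including during stimulation, so the standard analysis applies. We will subtract each cell's resting ratio from its peak, confirm that the sensor was not saturated, and average by genotype within each passage. A paired t-test across passages will compare genotypes, and we will report the difference with its 95% confidence interval. The result will stand as measured for these lines in this medium.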